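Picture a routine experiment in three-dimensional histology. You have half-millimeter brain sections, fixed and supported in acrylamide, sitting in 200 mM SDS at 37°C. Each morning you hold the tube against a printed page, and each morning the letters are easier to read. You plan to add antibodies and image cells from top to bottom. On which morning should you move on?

Probably the first or second. By the third, labeling already reaches less deeply, most likely because detergent damages epitopes. Your printed page can't show that.

So ask each antibody. Clear sections for one, two and three days, stain for 18–24 hours, and image them identically. Plane by plane, subtract mean background from the mean intensity of labeled structures. Choose the time that keeps this above half its peak furthest in, provided the staining stays bright. Not every lab sees the same pattern, so run that check on your own tissue.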